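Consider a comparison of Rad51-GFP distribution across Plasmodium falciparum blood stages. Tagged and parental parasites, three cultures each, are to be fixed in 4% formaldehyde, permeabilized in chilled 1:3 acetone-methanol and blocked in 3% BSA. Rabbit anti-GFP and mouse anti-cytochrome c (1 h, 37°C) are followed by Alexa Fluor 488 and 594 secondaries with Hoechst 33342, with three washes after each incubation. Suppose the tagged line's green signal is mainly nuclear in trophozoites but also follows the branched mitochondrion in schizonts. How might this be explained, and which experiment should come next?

If the mitochondrial assignment proved wrong, what could your controls have missed? Background is a poor candidate. Autofluorescence, nonspecific antibody binding and leakage from the cytochrome c channel should all appear in parental schizonts stained and imaged identically. If those are dark, these cannot explain a branched green pattern.

The parental line can't tell you whether the GFP is still attached to Rad51. However, cleaved GFP should spread through the cytosol and nucleus, so it is unlikely to trace the mitochondrion. Crowding could also place nuclear signal beside mitochondrial branches, but that would not explain green following branches away from Hoechst in optical sections.

The likeliest explanation is a stage-dependent mitochondrial pool of Rad51. This makes biological sense, as the parasite's mitochondrial genome replicates with extensive recombination and must be copied and repaired before being shared among merozoites.

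Next, I'd fractionate synchronized trophozoites and schizonts and test protease protection of the mitochondrial fraction, with and without detergent. Blot for GFP alongside nuclear, cytosolic and mitochondrial markers, ideally also probing native Rad51 in parental parasites. Protected, full-length protein enriched in schizonts would establish import, after which immunoprecipitation and qPCR could test binding to mitochondrial DNA.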